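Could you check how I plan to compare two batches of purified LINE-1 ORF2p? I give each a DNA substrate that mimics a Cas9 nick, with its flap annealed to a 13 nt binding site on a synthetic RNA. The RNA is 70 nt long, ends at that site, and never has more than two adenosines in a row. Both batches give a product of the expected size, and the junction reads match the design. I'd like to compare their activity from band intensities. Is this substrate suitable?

Your bands arise when ORF2p extends the annealed flap along the RNA. On polyadenylated templates, the enzyme can apparently start on the tail instead, corrupting the first-strand junction, which is why insertion designs benefit from binding sites near 30 nt. Your RNA has no tail or A-rich stretch to compete, and your reads confirm the intended start.

Keep the 13 nt site. Run replicate time courses with equal protein amounts, divide extended primer by total primer in each lane, and compare the slopes over the early, linear range.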